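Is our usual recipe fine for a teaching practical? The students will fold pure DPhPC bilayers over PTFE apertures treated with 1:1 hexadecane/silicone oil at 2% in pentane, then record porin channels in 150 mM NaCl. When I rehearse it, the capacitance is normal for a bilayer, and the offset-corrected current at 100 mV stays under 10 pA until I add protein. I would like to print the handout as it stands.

Best answer: Yes, print it. That oil mixture becomes a concern when DPhPC is blended with polybutadiene-b-poly(ethylene oxide). Such hybrids are reported to leak in the presence of silicone oil, and should be formed on hexadecane alone. Your students are using pure DPhPC, which seals with either pretreatment, so switching would gain them nothing. Less than 10 pA at 100 mV means a leak conductance below 0.1 nS, and your capacitance excludes an oil plug. Have the class make those same two checks and then add the porin.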